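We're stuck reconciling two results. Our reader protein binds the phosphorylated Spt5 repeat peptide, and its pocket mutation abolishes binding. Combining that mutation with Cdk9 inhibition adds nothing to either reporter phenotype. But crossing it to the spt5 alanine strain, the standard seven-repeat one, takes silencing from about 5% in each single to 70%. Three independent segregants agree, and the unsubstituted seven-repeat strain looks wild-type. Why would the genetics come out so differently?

My best bet is that the seven-repeat truncation is contributing, making your double really a triple mutant. Assuming your inhibitor experiment used full-length Spt5 (about 18 repeats in fission yeast), you've compared losing phosphorylation with losing both phosphorylation and most of the repeats. The short tail can look wild-type alone yet produce strong synergy between mutations in one pathway, for reasons still unclear.

Cross the pocket mutant to the unsubstituted seven-repeat strain. If silencing approaches 70%, length explains it. If it stays near 5%, the alanines matter, though possibly only on a short tail. Either way, synthesize a full-length array with every repeat substituted and put it at the endogenous locus. The decisive comparison is full-length and seven-repeat Spt5, each normal or alanine, with and without the pocket mutation. If the full-length double resembles the singles, your linear model stands. Independence predicts only about 10%, versus 5% for epistasis, so score plenty of colonies across biological replicates.

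Next most likely, Cdk9 inhibition is too partial or brief to mimic a permanent substitution, especially if silencing takes generations to establish. Check phospho-Spt5 by western at your actual dose and duration, and try inhibiting in the seven-repeat pocket mutant. Cdk9 also has other substrates, which could mask an increase.

If the synergy survives at full length, separate contributions become more plausible, though two partial defects in one pathway can also synergize. The pocket may bind another phosphoprotein, such as the Rpb1 CTD, while Spt5 phosphorylation recruits other factors, such as Prf1/Rtf1. Test binding to phospho-CTD peptides and compare a reader deletion. With three segregants agreeing, I wouldn't chase a stray background mutation.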